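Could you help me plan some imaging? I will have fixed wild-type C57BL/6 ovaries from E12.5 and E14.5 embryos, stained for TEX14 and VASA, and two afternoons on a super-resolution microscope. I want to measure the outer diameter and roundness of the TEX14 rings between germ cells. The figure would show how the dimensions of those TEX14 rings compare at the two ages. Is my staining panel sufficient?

Yes, it is. These ages cause trouble when people count bridges, because TEX14 marks roughly half of RacGAP rings at E12.5 and about 90% at E14.5, so its count rises when RacGAP's does not. You are measuring the TEX14 rings themselves and making no claim about bridge totals or connectivity.

Use matched imaging settings, choose rings between VASA-positive cells, and apply one rule for ring edges and partial labeling. Measure diameter and roundness in each ring's own plane, summarize by ovary, and report the results as TEX14 ring dimensions.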